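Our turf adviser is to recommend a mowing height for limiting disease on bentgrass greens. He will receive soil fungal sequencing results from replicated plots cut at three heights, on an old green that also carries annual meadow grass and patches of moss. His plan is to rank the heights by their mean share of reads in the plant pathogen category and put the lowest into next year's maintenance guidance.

This ranking could reward the height that disfavours a fungus harmless to bentgrass. The category covers pathogens of any plant, and one taxon can determine the result. In potted sweet vernal grass in one soil, clipping lowers the share mainly through a variant from a reportedly moss-specific genus, with its true host unconfirmed. That pattern isn't established for greens, so he needs to check his own.

He should find the abundant taxa that respond to height, refit without the dominant one, and present both sets of effect sizes and rankings. Lost significance alone would not show that the differences had gone. He should also verify the leading identifications and look up hosts, keeping generalists among the plausible bentgrass pathogens.

If the differences persist among those pathogens, or come from one known bentgrass pathogen, the favoured height is a candidate, though DNA alone doesn't show disease. If they depend on a taxon of doubtful host, he should hold the recommendation and examine bentgrass, meadow grass and moss separately for infection.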